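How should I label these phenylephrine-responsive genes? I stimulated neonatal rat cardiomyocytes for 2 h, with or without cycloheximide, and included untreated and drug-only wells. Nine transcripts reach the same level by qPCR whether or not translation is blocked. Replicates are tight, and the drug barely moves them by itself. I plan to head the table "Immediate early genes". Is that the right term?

That heading could mislabel second phase genes. Under cycloheximide, RNA can lag at 1 h and catch up by 2 h, even with controls as clean as yours. For now, write "cycloheximide-resistant at 2 h, class unresolved". Find when each transcript first rises, then repeat all four conditions at that time and later. Using linear values, calculate inhibition as 1 − (combined − untreated)/(stimulated − untreated). Staying below 20% from onset supports immediate early, whereas an early 20–80% means probable second phase despite recovery. Evidence for this catch-up is narrow, so plot your own curves to check.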